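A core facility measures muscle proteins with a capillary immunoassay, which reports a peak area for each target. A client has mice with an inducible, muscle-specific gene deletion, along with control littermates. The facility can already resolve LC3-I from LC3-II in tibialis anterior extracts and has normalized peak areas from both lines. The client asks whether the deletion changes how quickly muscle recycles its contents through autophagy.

Begin with what produces a peak. In a simple model, LC3-II forms at rate s and is cleared at rate kL, where L is the amount present. At steady state, L = s/k. Halving both s and k leaves the peak unchanged, so even a perfect instrument cannot read turnover from it.

Now block a fraction b of clearance for a time t. Initially, the extra LC3-II is roughly b × s × t. Given a comparable block in both lines, this provides a relative measure:

Flux = mean LC3-II with blocker − mean LC3-II with vehicle.

To obtain those terms, split each genotype between intraperitoneal colchicine at 0.4 mg/kg and vehicle. Dose at 0 and 24 hours, and take the muscle at 48 hours. Assay the genotypes together within the instrument's linear range, normalized to a loading control.

The subtraction is informative only if accumulation exceeds noise. In fed mice it usually does, allowing genotypes to be compared without fasting. However, laboratories disagree, and the cause is unsettled. The first experiment must therefore be colchicine versus vehicle in your own fed wild types. Use its variance to choose sample sizes.

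If nothing accumulates, the model suggests increasing b or s. More colchicine is ruled out because 0.6 mg/kg can be lethal. That leaves stimulating formation by adding matched arms fasted during treatment, which also serve when induced flux is the question. Two days without food can remove around 20% of body weight, so secure explicit approval, supply water, monitor closely and establish the briefest effective fast.

Comparing two fluxes means comparing two differences, so test the genotype-by-colchicine interaction separately for each diet. Because fasting changes s, that comparison describes induced flux only. Without a rise in fed controls, basal flux remains unresolved. Finally, check the model's interpretation with LC3 mRNA and vesicle counts in electron micrographs.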